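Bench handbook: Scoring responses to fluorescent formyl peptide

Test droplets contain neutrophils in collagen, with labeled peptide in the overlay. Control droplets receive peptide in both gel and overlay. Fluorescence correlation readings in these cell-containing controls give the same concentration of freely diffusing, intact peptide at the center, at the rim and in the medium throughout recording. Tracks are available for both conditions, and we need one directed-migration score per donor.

Subtract the control's outward velocity from the test value as usual. This can underestimate chemotaxis when equal additions leave unequal free concentrations, possibly through collagen adsorption. Here, the readings show that free peptide is uniform.

1. Use matching windows and frame intervals, because responses change over time and sampling affects tracks.
2. Calculate v as mean change in distance from the center per minute, so outward movement counts positively.
3. Score each donor as v(test) − v(control), since the control captures stimulated movement without a gradient.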